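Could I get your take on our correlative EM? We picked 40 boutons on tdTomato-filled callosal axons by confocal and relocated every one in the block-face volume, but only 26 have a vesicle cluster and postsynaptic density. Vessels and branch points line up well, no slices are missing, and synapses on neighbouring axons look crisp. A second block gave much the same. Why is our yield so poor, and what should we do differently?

Your correlation is working, and the likeliest explanation is that the other 14 swellings are not synapses. A tdTomato fill shows axon calibre, so mitochondria and transported cargo can look just like boutons. Complete relocation, crisp neighbouring synapses and a matching second block all argue against an EM problem. Your yield is plausible for corticocortical axons, but in some preparations nearly all swellings are synaptic, and whether pathway or method makes the difference is unclear.

To check, reopen those 14, ideally with a second reader, and sort them into these groups, likeliest first:

1. Nonsynaptic varicosities contain a mitochondrion, other organelles or vesicles without a postsynaptic partner, or are simply hollow. Bends and crossings can also look like swellings in confocal projections. These call for better target selection.
2. Small or obliquely cut synapses have clustered vesicles but no obvious density, because a cleft lying parallel to the cutting plane is easily missed. Reslice orthogonally and score doubtful cases separately. If they are common, use 25 to 30 nm cuts or FIB-SEM.
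3. Beading appears as strings of empty or vacuolated swellings. If unlabelled axons also bead, shorten the delay before fixative arrives during perfusion. If only labelled ones do, reduce expression level or duration.

For the next animal, I would coexpress synaptophysin-GFP at a modest level and choose swellings with a distinct punctum. That should enrich for synapses, although some puncta will be vesicle packets in transit. It also avoids the detergent needed for most immunostaining, which damages ultrastructure.

For tissue you already have, measure each of the 40 swellings' brightness relative to its shaft and see whether a cutoff enriches for the confirmed synapses. Expect overlap, since even large swellings can hold only mitochondria. Start around two to three times shaft intensity, then test it on your second block. Stricter selection will favour large boutons, so if you need a representative sample, keep your criteria and pick about 60 to 65 targets to obtain 40 synapses.

Report the 26 of 40 as a result in itself for this pathway and method: 65%, with a 95% confidence interval of roughly 50 to 78%. Also trace the axons between swellings to count synapses that confocal missed, since you need both error rates before converting bouton counts into synapse density.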